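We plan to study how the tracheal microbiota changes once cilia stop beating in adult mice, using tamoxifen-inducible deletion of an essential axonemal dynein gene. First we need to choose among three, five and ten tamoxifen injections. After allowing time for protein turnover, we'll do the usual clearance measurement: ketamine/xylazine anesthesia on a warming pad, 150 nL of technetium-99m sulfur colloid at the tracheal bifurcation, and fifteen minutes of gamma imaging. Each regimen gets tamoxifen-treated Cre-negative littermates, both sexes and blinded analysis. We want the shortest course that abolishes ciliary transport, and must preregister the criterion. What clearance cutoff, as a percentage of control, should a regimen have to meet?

Let's start with what a mouse with no ciliary transport would score, because any cutoff depends on that number. The camera records label leaving a region, whatever moves it. Liquid spreading, breathing movements and drainage into the bronchi can all shift colloid without a single beating cilium. The small volume limits spreading, sulfur colloid is barely absorbed, and decay over fifteen minutes is only about 3% and correctable. We can therefore hope for a low floor, but we haven't measured it, and Cre-negative littermates give us only the other end of the scale.

Suppose we register 10% of control. If passive movement contributes 20%, every regimen fails even with complete deletion. If we loosen the cutoff to 30% and the floor is really near zero, we accept a trachea with substantial transport. Anesthesia affects both groups, so it shouldn't bias the comparison much, although any slowing of control clearance narrows our window. Blinding and matched tamoxifen exposure cannot locate the floor either.

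Could we use a plateau across three, five and ten injections? That would show that extra tamoxifen adds nothing, but the same plateau would appear if some cells escaped recombination or retained long-lived dynein. Surviving ciliated patches might also move bacteria locally while failing to clear a bolus from the bifurcation. We would then interpret the microbiota as having lost a function that it still experienced.

We can separate these cases in the same animals by opening the trachea after imaging and filming cilia and applied beads in a warm, humid chamber, where breathing no longer contributes.

Any percentage chosen now risks selecting the wrong regimen, so we should keep gamma clearance as a secondary outcome without a cutoff. We preregister the shortest course in which every animal shows no cilia-driven, directional bead transport in prespecified fields along the trachea, while identically handled controls transport normally.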